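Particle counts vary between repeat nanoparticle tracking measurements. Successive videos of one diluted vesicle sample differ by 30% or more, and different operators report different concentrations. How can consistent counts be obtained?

Variation between videos most likely means too few particles are being counted. Adjust the dilution to give roughly 30 to 80 particles per frame on a NanoSight, and record five 60-second videos with slow syringe pump flow.

If counts fall steadily, suspect adsorption, and dilute immediately before measuring in low-binding tubes. Sudden spikes suggest bubbles or clumps, so flush the chamber, reload slowly and check a freshly filtered PBS blank.

Operator differences usually come from focus, camera level and detection threshold, so standardise all three. Having everyone analyse the same videos separates analysis differences from acquisition differences.

Run 100 nm beads each session, aiming for about 10% variation. If the beads also fluctuate after cleaning, have the instrument serviced.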